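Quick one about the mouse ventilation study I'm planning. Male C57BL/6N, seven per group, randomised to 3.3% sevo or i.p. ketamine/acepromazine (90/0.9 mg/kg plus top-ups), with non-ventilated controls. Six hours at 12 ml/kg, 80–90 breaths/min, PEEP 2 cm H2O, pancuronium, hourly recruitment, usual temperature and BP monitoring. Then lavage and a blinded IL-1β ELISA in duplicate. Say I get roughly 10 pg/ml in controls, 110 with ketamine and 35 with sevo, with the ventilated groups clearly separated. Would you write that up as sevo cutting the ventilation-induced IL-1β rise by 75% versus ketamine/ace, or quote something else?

The IL-1β starts with stretch, so sevo could conceivably lower it by changing lung mechanics. But tidal volume, PEEP and recruitment are matched, and healthy mice have little bronchial tone to relax. A modest pressure difference is unlikely to explain a fourfold difference in the rise, and later divergence could itself reflect protection.

From there, some IL-1β stays in cells as precursor, while released cytokine can bind receptors, enter blood, degrade or remain in unrecovered fluid. Lavage dilutes the rest, spinning removes the cell-associated share, tubes adsorb a little, and the ELISA may detect some precursor. Recovery would need to be about threefold worse with sevo to erase the difference, which is implausible with identical handling. These steps just mean your endpoint is lavage IL-1β rather than total lung production.

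Finally, the controls may sit near the detection limit, but moving them anywhere from 0 to 20 pg/ml only shifts the reduction from 68% to 83%.

So yes, the rise falls from 100 to 25 pg/ml. I'd write, "Sevoflurane reduced the ventilation-induced rise in lavage IL-1β by approximately 75% compared with ketamine/acepromazine," giving the three group means and a confidence interval. The reduction in absolute concentration is 68%.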